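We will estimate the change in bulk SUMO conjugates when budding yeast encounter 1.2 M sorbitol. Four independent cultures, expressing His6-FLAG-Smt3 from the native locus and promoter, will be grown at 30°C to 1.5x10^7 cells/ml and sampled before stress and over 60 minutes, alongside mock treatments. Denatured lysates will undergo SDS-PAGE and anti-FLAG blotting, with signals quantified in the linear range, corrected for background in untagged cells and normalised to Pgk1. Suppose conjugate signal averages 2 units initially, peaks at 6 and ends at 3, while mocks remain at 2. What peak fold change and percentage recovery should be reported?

Let's put 2, 6 and 3 on the board, with a flat mock line at 2. The stress adds 4 units at the peak, and 3 of those have gone by the end.

First we check whether anything runs out. Tripling conjugates from existing SUMO requires that no more than about a third was in the measured conjugates initially, with the rest free or otherwise outside that region. If free SUMO became limiting, it would cap the cell's real response without making our measurement wrong. Detector saturation would distort it, but we are in the linear range.

Then we compare rates. Water leaves in seconds, SUMO conjugation changes over minutes, and glycerol accumulation takes tens of minutes. Sampling every few minutes early on, with prompt quenching, should catch the peak reasonably well. Doubling takes roughly 90 minutes and slows under stress, so we stay below about 2.4x10^7 cells/ml. Nutrient exhaustion is unlikely, as the flat mocks confirm, and Pgk1 accounts for the extra biomass.

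Could the tag shape the response? It adds a couple of kilodaltons at the flexible N terminus, away from the C-terminal glycine used for attachment, and expression is native. A constant effect on conjugation efficiency or detection largely cancels in our ratios. To create this pulse, the tag would need a severalfold effect that appeared only under stress and then faded. The untagged control cannot exclude that, but nothing here suggests it, and modest kinetic differences would leave the measurement valid for this strain.

We report a threefold peak, from 6/2, and 75% recovery towards baseline at 60 minutes, from (6 − 3)/(6 − 2). The final conjugate signal is still 1.5 times baseline, and the steady mocks require no further correction.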